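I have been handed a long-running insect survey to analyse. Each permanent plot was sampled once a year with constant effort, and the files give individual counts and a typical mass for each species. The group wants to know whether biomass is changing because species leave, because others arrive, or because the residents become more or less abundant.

I first need to know how much turnover I would see if no time passed. Mixing years and reshuffling at their observed totals won't tell me, since any general decline would end up inside my baseline.

I can get a same-day comparison by cutting each sample randomly in two. I'll give A a Poisson(N/2) number of its N individuals and B the remainder, allowing neither to be empty. Partitioning their biomass difference both ways into lost, gained and shared species gives my year-zero values.

I must carry those halves into the between-year comparisons, A against A and B against B, because smaller samples miss more species. My units become biomass per half-sample.

Then I'll regress each component on lag from zero upward, using several start years and random effects for plot and both years. I'll take medians and 95% percentile intervals from 1,000 random subsets without repeated plot-years, and refit without the zeros.

This is only lightly validated, and clumping could hide noise, so I'll ask whether real duplicates exist. I won't call losses extinctions.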